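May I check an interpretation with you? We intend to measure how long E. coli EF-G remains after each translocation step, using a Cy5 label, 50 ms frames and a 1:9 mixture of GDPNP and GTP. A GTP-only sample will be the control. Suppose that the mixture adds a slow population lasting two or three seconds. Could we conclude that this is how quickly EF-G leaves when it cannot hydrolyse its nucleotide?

You could conclude that the analog causes stalls, but your interpretation also assumes that the ligand present at the start of an event is still there at the end. Over seconds, even a buried ligand may be replaced. When the replacement permits a fast reaction and release, the dwell mostly measures the wait for that replacement.

With nine GTP molecules for every GDPNP, a vacated pocket would usually receive GTP. Your slow events could therefore end in hydrolysis after all. You would overstate how easily EF-G leaves without it, and so understate how much hydrolysis matters.

Ribosome-bound EF-G does appear to exchange GDPNP for GTP, though the evidence is kinetic and the swap hasn't been seen directly. Raising the analog ratio makes its long events several times longer, besides making more of them. Add 1:2 and 3:1 samples at the same total nucleotide, with a bleaching lifetime of around three minutes. Estimate the slow lifetime and its fraction independently at each ratio, and check that fluorescence is unbroken during long events, since gaps could mean that a second EF-G has arrived. Your interpretation needs a constant lifetime. If it rises, report the original value as the stall time at 1:9, probably limited by exchange.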